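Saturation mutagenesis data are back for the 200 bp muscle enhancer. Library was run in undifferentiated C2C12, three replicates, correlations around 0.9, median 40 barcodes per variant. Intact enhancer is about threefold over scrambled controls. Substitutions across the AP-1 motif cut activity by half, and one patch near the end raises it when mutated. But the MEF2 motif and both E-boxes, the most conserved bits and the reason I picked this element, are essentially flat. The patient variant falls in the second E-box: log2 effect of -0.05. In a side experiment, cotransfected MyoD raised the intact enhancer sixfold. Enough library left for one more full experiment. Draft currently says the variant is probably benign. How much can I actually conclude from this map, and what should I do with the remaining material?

You can't call the variant benign from this map. Undifferentiated C2C12 have little myogenin and low MEF2 activity, and their MyoD is restrained, so you have mapped the enhancer's myoblast activity, much of it AP-1 driven. When no substitution in either E-box matters, a flat patient variant is uninformative. The sixfold MyoD response suggests the muscle program was simply off.

The data are technically good, and support an AP-1 contribution and a candidate repressive element in myoblasts. For now, write that the variant had no detectable effect under conditions in which the E-boxes and MEF2 site were inactive.

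I'd spend the remaining library on differentiated myotubes, after a pilot:

1. Make individual reporters for wild type, the patient variant, each E-box knockout, the double knockout and the MEF2 knockout. The double will reveal redundancy that single substitutions miss.
2. Compare myoblasts, myotubes and MyoD cotransfection. For myotubes, transfect low-passage myoblasts, switch to 2% horse serum near confluence, and harvest at three to five days, confirming fusion and myosin heavy chain expression. Myotubes themselves transfect poorly.
3. Commit the library once the motif knockouts clearly reduce activity. Use at least three replicates, keep your previous coverage, and normalize to DNA from the same harvest, since plasmid is lost during differentiation.

If differentiation is poor or the signal fades, use MyoD cotransfection at the lowest dose giving clear induction, because excess can mask weakened binding. It is the less physiological option. Before either run, check whether you can re-amplify an aliquot of the library, sequencing it to confirm barcode representation.

If other substitutions in the second E-box reduce activity and the patient's does not, you have real evidence against an effect on this enhancer, though that alone won't establish benignity. If the variant reduces activity, confirm it by editing the endogenous site. Should the whole box stay flat, the variant remains uncertain.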